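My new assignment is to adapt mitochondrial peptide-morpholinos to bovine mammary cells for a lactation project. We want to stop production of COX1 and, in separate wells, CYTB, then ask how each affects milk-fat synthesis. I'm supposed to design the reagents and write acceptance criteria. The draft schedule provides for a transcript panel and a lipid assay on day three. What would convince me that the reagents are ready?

My instinct is that morpholinos obstruct RNA and leave its amount alone, but I can't make that a criterion. A 5′ COX1 conjugate produces a steep, early fall in its own message in one human cell line. I should watch for that in cow cells, without presuming it extends to them or to CYTB. Above all, I need separate readings of protein synthesis and RNA abundance.

First comes design. Human COX1 is silenced within nucleotides 1–42, so I'll begin at the corresponding bovine region. That window isn't established for CYTB, where a 5′ site is just my first guess. Each target gets an internal-site control, modeled for COX1 on human 181–199, and I'll include peptide alone.

Next I'll titrate delivery, starting with conjugate and Endo-Porter at 2 µM each and keeping Endo-Porter the same across comparisons.

Day three is too late for judging selectivity, since even untargeted transcripts sag a little by then in the human line. I'll harvest at 24 hours. One set of wells gets emetine and [35S]methionine to show which proteins are being made. Another supplies DNase-treated RNA for RT-qPCR, with amplicons outside the bound regions and both nuclear and untargeted mitochondrial references.

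I'm tempted to add thiamphenicol as a tiebreaker, but ribosome inhibitors lower, raise or spare COX1 mRNA in different labs' hands. I'd first have to see what it does here, both alone and combined with the blocker. No decrease would be insufficient grounds for calling the conjugate's effect spurious.

I also won't promise a mechanism. Untranslated RNA may be unstable, or the bound morpholino may upset processing or evict a protective protein, and my controls don't distinguish these.

Persistent target synthesis will send me back to dose or design. Falling untargeted RNAs will mean checking toxicity and mitochondrial DNA. A reagent that selectively stops its target's synthesis goes into the lipid assay, with any loss of its message recorded.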